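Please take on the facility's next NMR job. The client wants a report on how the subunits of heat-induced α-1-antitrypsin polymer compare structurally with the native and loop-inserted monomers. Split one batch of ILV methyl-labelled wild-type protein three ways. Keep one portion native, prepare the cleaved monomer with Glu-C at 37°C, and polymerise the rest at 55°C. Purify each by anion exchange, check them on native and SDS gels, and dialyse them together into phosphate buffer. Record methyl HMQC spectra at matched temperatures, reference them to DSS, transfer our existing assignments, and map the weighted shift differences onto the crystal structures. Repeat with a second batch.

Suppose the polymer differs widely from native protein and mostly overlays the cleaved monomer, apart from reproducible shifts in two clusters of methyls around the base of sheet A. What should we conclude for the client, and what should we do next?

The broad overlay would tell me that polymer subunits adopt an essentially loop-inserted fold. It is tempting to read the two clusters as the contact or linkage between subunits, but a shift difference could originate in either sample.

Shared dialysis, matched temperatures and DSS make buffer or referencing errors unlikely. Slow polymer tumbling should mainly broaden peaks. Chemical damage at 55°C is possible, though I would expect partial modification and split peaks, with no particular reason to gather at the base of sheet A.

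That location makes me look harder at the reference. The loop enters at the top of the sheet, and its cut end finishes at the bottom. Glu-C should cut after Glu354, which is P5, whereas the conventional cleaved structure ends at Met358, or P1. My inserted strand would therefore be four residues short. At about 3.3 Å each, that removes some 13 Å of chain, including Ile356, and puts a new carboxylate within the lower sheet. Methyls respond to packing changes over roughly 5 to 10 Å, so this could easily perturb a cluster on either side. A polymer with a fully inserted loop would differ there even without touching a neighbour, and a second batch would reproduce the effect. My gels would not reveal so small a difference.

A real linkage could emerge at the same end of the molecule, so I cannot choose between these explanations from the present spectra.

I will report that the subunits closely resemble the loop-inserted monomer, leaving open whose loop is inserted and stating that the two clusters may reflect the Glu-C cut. For the next experiment, I need to ask whether the replacement reference removes the whole defect I suspect. Any cut before Met358 would still leave the strand short, making surviving shifts ambiguous. I therefore want cleavage at Met358–Ser359. Chymotrypsin accepts methionine at P1 and is a sensible choice, although antitrypsin inhibits it, so much of my protein may end up in covalent complex.

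I will pilot the digest with antitrypsin in excess, then scale up with labelled native protein and separate free cleaved monomer from complex and intact protein by anion exchange. After confirming the cut by intact mass, I will record its HMQC in the same buffer and at the same temperature as the polymer and Glu-C samples.

Differences that disappear against the full-length strand will be reported as effects of the Glu-C reference. Any that remain against both references become candidates for polymer-specific structure, though they would not by themselves identify an interface.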